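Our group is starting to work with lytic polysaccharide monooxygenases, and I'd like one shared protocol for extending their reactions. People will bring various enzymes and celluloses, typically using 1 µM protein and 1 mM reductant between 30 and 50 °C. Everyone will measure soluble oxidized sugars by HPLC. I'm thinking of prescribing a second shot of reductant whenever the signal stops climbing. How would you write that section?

I would have people identify the shortage before feeding. Your rule fails for mgLPMO10 and ScLPMO10C on microcrystalline cellulose with 1 mM ascorbate at 50 °C. Those reactions need replacement enzyme, stay stalled with extra ascorbate, and yield less with both than with enzyme only. Your colleagues' systems may have other needs, but any that share this behavior would sit idle overnight.

For each new system, prescribe these steps:

1. Verify the plateau at two sampling times.
2. Resuspend the solids and make four groups of identical aliquots.
3. Supplement them with buffer, enzyme, reductant, or enzyme and reductant, repeating the initial doses and equalizing volumes.
4. Incubate for around 20 hours, filter, and determine by HPLC how far each group exceeds the buffer group.

When all remain flat, users should investigate their substrate, oxygen supply, pH, temperature and enzyme stock. When the double supplement comes out ahead, they should adopt it. Whenever a lone supplement restarts production and performs at least as well, they should add nothing else.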